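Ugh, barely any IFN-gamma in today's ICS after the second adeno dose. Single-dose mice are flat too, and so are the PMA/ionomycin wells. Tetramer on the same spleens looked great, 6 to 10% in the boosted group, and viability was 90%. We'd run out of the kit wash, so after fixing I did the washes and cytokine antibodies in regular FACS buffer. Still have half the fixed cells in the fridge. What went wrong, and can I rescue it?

It's almost certainly the FACS buffer, and there's a good chance you can rescue it. The kit wash contains saponin, whose permeabilisation is reversible, so without it the cytokine antibodies couldn't get inside. That fits the flat PMA/ionomycin wells, and your tetramer result shows that the mice responded.

Restain the remaining cells today or tomorrow. Borrow some perm wash, or make PBS with 0.1% saponin and 0.5 to 1% BSA. Wash twice in it, leave the cells in it for 15 minutes, then stain for 30 to 45 minutes at 4 °C with the antibodies diluted in the same buffer. Wash twice more in perm buffer, and only use FACS buffer for the final resuspension. Spin at about 600 to 800 g, since fixed cells pellet loosely.

Try a little of the PMA/ionomycin and unstimulated samples first. If IFN-gamma appears, stain the rest. Fixed cells usually hold their cytokine for several days in the fridge, though tandem dyes can drift, so check your compensation.

If the positive control stays flat, check that brefeldin A or monensin went in, and test the antibody on capture beads. Restaining can't recover secreted cytokine, so without the inhibitor you'd need live or frozen splenocytes, restimulated with peptide for five to six hours with brefeldin A, or run overnight in an ELISpot.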